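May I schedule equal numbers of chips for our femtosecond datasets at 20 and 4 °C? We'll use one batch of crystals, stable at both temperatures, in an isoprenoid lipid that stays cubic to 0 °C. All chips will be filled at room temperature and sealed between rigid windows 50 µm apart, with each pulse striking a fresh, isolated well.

Cooling a viscous carrier can upset a schedule when the material is free to change its thickness in the beam, because that changes the crystals per shot. From an injector, cold cubic phase can run wider and bunch up under the pulses, probably through stiffening. It then gives about twice the hits and more indexed frames, though a lower share indexes.

You have no stream to widen or accumulate. The windows fix the path, and each well's contents are settled before cooling, however stiff the lipid becomes. So yes, work out the number of chips from your usual indexed yield per chip, and schedule that many at each temperature.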